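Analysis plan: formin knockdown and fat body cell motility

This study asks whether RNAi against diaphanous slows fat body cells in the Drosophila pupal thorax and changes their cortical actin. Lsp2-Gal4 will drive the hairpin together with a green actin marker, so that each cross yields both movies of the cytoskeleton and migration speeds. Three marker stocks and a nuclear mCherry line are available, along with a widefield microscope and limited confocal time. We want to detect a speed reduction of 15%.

Reporter selection. We will use LifeAct-GFP, which does not significantly alter speed in these cells with this driver. Utrophin-GFP is excluded because it slows cells and produces an overly stable meshwork, thick bundles and internal rings. GMA-GFP is excluded despite its earlier use in this tissue, because it alters speed without those signs. Selecting by image quality could therefore shift the baseline against which we judge the knockdown.

Before the RNAi crosses, we will qualify our stock as follows.

1. Lsp2-Gal4 will drive nuclear mCherry alone in one group and with LifeAct-GFP in another, making the speed readout independent of actin labelling.
2. About 20 pupae per group will be filmed by low-magnification widefield microscopy for three hours, from about 16 hours after puparium formation.
3. Both groups will be sampled in the thorax every 90 seconds. Controls should move at roughly 3 µm/min. Abdominal tracks and movies with longer intervals give lower values and will not be pooled with these.
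4. Nuclei will be tracked automatically in Z projections. Tracks of at least 90 minutes will be retained and their errors corrected.
5. Speed will be path length divided by duration, averaged within each pupa. We will report bias as (reporter speed / control speed) − 1, with a 95% confidence interval from resampling pupae.
6. Cells moving mainly horizontally will be recorded by confocal microscopy every 30 seconds for 20 minutes. They should show roughly two waves each, peaking at the rear, and a changing meshwork over part of the cortex.

Acceptance. We require both normal dynamics and a confidence interval that excludes a bias approaching our 15% target. A nonsignificant test alone will not suffice.

Limits. Support for this choice covers particular transgenes at one stage, and expression level may contribute. Any change of tissue, driver, insertion or fluorophore will trigger a new qualification.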